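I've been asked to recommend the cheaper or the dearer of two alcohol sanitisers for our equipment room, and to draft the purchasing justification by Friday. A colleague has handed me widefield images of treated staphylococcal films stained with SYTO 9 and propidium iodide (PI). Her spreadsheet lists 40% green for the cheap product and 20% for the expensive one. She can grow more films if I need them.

The purchase hangs on whether twice as much green means twice as many survivors, and I can't assume that. SYTO 9 also attaches to something near the membrane, where PI doesn't dislodge it. A damaged cell that has apparently shed its nucleic acids gives PI nothing to stain but keeps a green ring, which these images would show as a live dot.

So I have survival ceilings of 40% and 20% among imaged cells, and damage floors of 60% and 80%. Two ceilings can't rank the products. If half the cheap product's green cells were hollow and none of the other's were, they would tie. What I need most is the hollow share for each.

1. I'll request fresh films for both products, plus untreated and killed controls, and image them by structured illumination.
2. I'll read the channels separately so that double staining isn't hidden. Green interiors without PI are I, red interiors with or without rims are R, and PI-negative hollow rings are H.
3. I'll compare intact fractions, I/(I+R+H). Calling rings live inflates each by its own factor of 1+H/I.
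4. I'll follow the same cells while adding DAPI, then PI, then SYTO 9, which goes last because 405 nm light excites it too. Empty cells should appear only at the end. FM 1-43 can confirm where the rim lies.
5. I'll get colony counts, since an intact membrane doesn't establish viability.

I must also look for red shells on green cells. They suggest extracellular nucleic acids around intact bacteria, and if they're common, even my bounds fail. Simply switching to DAPI and PI won't help, because empty cells would vanish from the total.

The evidence for rims is qualitative, largely from one ethanol-treated S. aureus strain, and inconsistent across labs. I'll see whether our films show them before recommending either product.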